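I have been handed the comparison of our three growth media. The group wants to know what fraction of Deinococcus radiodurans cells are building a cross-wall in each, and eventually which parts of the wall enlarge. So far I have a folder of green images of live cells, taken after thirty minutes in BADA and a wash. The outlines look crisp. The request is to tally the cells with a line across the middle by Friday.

I can't get that tally from these pictures. With this organism and pulse, BADA marks the periphery and leaves even growing septa essentially invisible, so I could score two sisters as one undivided cell. I'll repeat the staining with 15 µM Nile Red during the final 15 minutes and count partitions in red. The evidence is narrow, so I'll compare channels in each medium. For the enlargement question, I can wash, allow one doubling, and compare green and unlabeled wall lengths at matching stages, provided the dye stays in place.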